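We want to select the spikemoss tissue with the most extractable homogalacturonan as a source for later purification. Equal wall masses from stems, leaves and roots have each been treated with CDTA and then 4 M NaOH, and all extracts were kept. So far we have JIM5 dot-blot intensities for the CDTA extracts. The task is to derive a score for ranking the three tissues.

Spikemoss walls release homogalacturonan epitopes mainly into NaOH. Let C and N be unsaturated CDTA and NaOH signals per starting wall mass. The combined signal is T = C + N, and the alkali share is s = N / T, so C = (1 − s)T. With s near one, ranking by C may reflect little more than differences in s.

Therefore, measure N and rank by T, a semi-quantitative score. JIM5 can still bind despite alkaline de-esterification, but score LM19 separately to catch missed homogalacturonan. Evidence across spikemosses is limited, so check s in each tissue.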